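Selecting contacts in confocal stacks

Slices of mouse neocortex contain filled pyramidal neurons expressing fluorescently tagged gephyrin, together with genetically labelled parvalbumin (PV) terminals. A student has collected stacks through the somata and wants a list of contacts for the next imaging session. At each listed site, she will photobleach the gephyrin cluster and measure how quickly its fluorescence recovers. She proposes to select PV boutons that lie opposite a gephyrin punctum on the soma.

Her selection rule is appropriate. Requiring gephyrin causes trouble when the aim is to count all somatic PV synapses, since roughly a quarter may lack detectable signal and larger boutons are favoured. Here, the cluster itself is being measured, and a site without one offers nothing to bleach. She should select apposed pairs as usual, confirm across planes that each cluster belongs to the filled soma, and report recovery for these clusters. Estimates of gephyrin-negative contacts vary between laboratories, so any later claim about all PV synapses would need her own receptor-based check.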